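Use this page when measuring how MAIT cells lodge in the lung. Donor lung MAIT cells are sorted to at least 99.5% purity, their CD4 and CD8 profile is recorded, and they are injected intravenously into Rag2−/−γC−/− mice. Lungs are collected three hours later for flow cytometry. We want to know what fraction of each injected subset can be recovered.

1. Confirm the harvest time. Over weeks, stray conventional T cells multiply in these hosts, warranting a brief, early anti-CD4 and anti-CD8 course that largely preserves eventual MAIT subsets. Three hours allows no such outgrowth.
2. Rely on the sort and give no depleting antibodies. They are unnecessary here and could coat or transiently remove the cells being counted.
3. Count live, tetramer-positive T cells in each subset and divide by the number of that subset injected. With no time for expansion, this gives recovery directly.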